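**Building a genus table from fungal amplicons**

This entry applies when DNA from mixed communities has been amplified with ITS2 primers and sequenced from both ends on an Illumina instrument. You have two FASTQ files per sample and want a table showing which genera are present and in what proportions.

The usual approach sends essentially untrimmed reads into DADA2 because ITS2 length varies. Unfortunately, some taxa produce reads that deteriorate abruptly halfway along. Filtering and merging discard these selectively, sometimes removing a dominant genus altogether. Raising maxEE is unlikely to help, since the faulty ends still prevent merging.

**Signs.** Some samples show sudden quality drops or merge poorly. Rare affected taxa may give no warning.

**Remedy.**

1. Strip primers and read-through.
2. Most importantly, apply paired-end Trimmomatic with SLIDINGWINDOW:5:20 to every sample before filtering, retaining complete pairs. This shortens each read where its own quality fails.
3. Filter with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50.
4. Relearn errors, denoise and merge.

**Verification.** These settings rest on limited evidence. Compare retention and genus counts against a run without window trimming, and check a mock containing your expected taxa.

**Side effect.** Merging fails if the mates total less than the amplicon length plus 12 bases. If long amplicons drop out, trim more gently, concatenate pairs or use forward reads alone.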